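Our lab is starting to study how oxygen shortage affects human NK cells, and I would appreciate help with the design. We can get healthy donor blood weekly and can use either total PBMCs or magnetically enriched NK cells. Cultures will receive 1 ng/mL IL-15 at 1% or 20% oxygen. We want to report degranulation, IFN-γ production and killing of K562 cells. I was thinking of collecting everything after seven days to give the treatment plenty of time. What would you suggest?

I would give the readouts different harvest days, because collecting everything on day 7 could make impaired cells look healthy.

1. Use total PBMCs and measure CD107a and IFN-γ on day 3, when both should be lower in hypoxia. This choice matters most. By day 7, expect similar degranulation in the two arms and more IFN-γ in hypoxia. Normoxic cells proliferate and make less cytokine with each round, whereas hypoxic cells scarcely divide. That probably drives the reversal, although it does not fully explain degranulation. Enriched NK cells tend to show little flow difference against K562 at either time.

2. Keep day 7 for proliferation and direct killing. Killing begins to fall by day 3 and stays low after degranulation has equalized, so only target death can tell you whether cytotoxicity is preserved. Reduced granzyme B is a useful supporting sign.

3. Perform each five-hour challenge at the culture's assigned oxygen level, with matched unstimulated wells.

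4. For each donor and marker, subtract the unstimulated percentage of positive NK cells from the stimulated percentage. Divide the value at 1% by the value at 20%. Present both values beside the ratio, so that readers can distinguish a fading control from a real recovery.

5. Before the main series, run both days on a few donors to learn your effect sizes. Stain with a division-tracking dye before plating. Wherever hypoxic IFN-γ is higher, repeat the comparison in cells matched for division number. A narrowing gap suggests that proliferation is responsible.

These expectations have a small evidence base, so trust their direction more than their size. Day 3 is preferable to day 7 for flow, but another day could be better still. The pattern also comes from pressurized hypoxia, which can boost degranulation, so confirm it in your chamber. Work out the timing afresh if you move to high-dose IL-15 or feeder-expanded cells, since both keep more killing capacity in hypoxia.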